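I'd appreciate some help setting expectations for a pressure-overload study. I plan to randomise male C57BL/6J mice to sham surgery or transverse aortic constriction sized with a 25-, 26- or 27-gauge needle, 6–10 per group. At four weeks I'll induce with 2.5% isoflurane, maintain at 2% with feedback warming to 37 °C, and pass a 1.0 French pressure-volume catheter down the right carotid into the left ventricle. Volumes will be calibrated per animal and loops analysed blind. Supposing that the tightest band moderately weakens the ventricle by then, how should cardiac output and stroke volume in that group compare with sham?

Four weeks behind a 27-gauge band leaves the ventricle ejecting against a high load, usually with hypertrophy and impaired filling. If contraction has also weakened, end-systolic volume rises and ejection fraction falls. Dilation can preserve some stroke volume, but with a tight fixed obstruction and a stiff ventricle, compensation is likely to be incomplete.

Heart rate could complicate this because output is stroke volume multiplied by rate, and isoflurane depresses the circulation. However, all groups get the same anaesthetic and temperature control, and the loops record rate directly. To explain a 25% output deficit alone, rate would have to fall from roughly 500 to 375 beats per minute in the banded group, which would be obvious and is more than I would expect. Slowing also tends to increase filling and stroke volume, so it would not readily explain a fall in both measures.

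The access route deserves a thought too. A standard band lies between the innominate and left carotid arteries, so your catheter reaches the ventricle without crossing it. Tying off the right carotid does remove one of the outlets upstream of the band, which can raise afterload more in banded mice than in shams. That could enlarge the measured deficit, but it would not reverse it, and the right subclavian remains open. Echocardiography before cannulation would show how much was already present. The catheter itself, about 0.33 mm across, occupies only roughly a tenth of the aortic valve area.

I would expect both stroke volume and cardiac output to be lower in the 27-gauge group than in sham, by roughly 20–35% as a planning estimate, with similar heart rates. Ejection fraction should be lower, and systolic pressure and end-systolic volume higher. The 25-gauge group may stay close to sham, with the 26-gauge group intermediate. Report heart rate alongside the volumes, and use the end-systolic pressure-volume relation or preload-recruitable stroke work if you want to separate contractility from load.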